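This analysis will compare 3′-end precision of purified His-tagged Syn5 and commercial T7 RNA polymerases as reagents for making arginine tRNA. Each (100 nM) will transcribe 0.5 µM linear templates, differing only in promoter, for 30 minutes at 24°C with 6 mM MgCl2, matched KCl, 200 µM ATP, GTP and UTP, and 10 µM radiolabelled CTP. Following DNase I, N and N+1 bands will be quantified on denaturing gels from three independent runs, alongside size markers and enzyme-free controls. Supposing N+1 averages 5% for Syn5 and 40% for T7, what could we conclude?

We would conclude that, under these conditions, the Syn5 preparation gives much more precise 3′ ends on this tRNA than commercial T7, with about an eightfold lower N+1 fraction. Correct-length RNA would make up 95% of the two bands versus 60%, making Syn5 the better reagent where an exact CCA end is needed, as in aminoacylation.

The transcribed sequence and reaction conditions are matched, and each fraction is measured within a lane, so differences in yield or loading cancel. An extra labelled C would add only about 5% to the signal of a molecule already containing roughly twenty, far too little to explain the gap.

Any influence of the His tag would matter for a claim about the native enzymes, but here the tag is part of the reagent being assessed. Tagged Syn5 is what would be used to make the tRNA, so the choice is the same either way. We will report the mean N+1 fraction and all three individual values for each enzyme.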